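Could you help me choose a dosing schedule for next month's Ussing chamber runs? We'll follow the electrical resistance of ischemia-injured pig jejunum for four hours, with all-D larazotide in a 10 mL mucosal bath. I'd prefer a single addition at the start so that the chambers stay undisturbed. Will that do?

Expect most of that dose to be gone by the end. The D form still loses its terminal glycines, and its half-life is only about twice the L form's. Other labs' experience is mixed, so measure yours first.

Run both forms at equal concentration, with and without tissue. At 0, 30, 60, 120 and 240 minutes, use LC-MS to follow parents and products trimmed at either or both ends, as the dominant fragments differ. If little is lost, dose once. If it breaks down, schedule around your half-life and test several doses instead of just raising one.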